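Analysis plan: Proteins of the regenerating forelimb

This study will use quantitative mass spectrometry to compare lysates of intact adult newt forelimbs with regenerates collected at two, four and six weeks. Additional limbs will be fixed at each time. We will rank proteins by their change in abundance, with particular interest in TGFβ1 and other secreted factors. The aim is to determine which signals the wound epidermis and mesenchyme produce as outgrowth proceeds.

Lysate abundance cannot assign a protein to either tissue. Adult newt erythrocytes are nucleated, contain TGFβ1 and BMP2, and build up in blastema vessels over weeks. Their connection to bulk enrichment is known for Newtic1 RNA in forelimbs, but is not established for these factors. Since laboratories report differing outcomes, we will assess their contribution in our material.

Shortlisted proteins will first be assayed in whole blood. Those detected will be measured in erythrocytes, prepared by washing cells on a 15 µm mesh and centrifuging the retained fraction through 30% Ficoll PM400 at 100 g for 20 minutes. Absence from circulating blood will not exclude a red-cell source.

Attribution will rest chiefly on sections from each collection time. We will immunostain targets, identify erythrocytes and vessel walls independently of nuclear staining, and record whether signal is inside vessels. For secreted factors, which can move, we will attempt in situ hybridization and compare globin-positive cells with adjacent cells.

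All changes awaiting localization will be published as whole-tissue differences, with erythrocytes named as potential contributors.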